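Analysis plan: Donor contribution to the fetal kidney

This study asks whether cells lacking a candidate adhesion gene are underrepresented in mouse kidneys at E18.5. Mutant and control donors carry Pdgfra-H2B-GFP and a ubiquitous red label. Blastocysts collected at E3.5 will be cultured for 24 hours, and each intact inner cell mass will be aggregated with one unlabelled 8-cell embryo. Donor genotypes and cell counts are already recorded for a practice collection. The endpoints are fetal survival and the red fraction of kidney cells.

Both endpoints require embryos that can complete gestation, so every aggregate will be built with its primitive endoderm touching the host. Endoderm that faces outward remains on the surface in place of trophectoderm, producing embryos that implant but fail to reach term. Uncontrolled pairing would therefore reduce the kidney sample and cause losses that could be mistaken for mutant lethality.

In M2 with 300 µg/ml phytohaemagglutinin, the operator will turn the GFP-positive face towards the blastomeres before allowing contact. The red label cannot guide this step. Orientation will be rechecked and recorded once each rinsed pair is in KSOM.

A pilot batch of each genotype will be stained for CDX2 at 48 hours to confirm complete enclosure, since the mutation could itself affect it. The remaining aggregates will be transferred at about 24 hours. Wrongly oriented pairs and those with surface GFP will be excluded beforehand and reported by genotype.

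Implantation will not count as evidence of successful assembly. Survival and kidney contribution will be compared among correctly assembled embryos only.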